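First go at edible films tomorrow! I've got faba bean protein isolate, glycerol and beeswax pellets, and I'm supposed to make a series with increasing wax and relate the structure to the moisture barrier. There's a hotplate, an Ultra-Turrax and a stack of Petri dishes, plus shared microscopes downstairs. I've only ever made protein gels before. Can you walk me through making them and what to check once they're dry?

Make four batches with beeswax at 0, 10, 20 and 30% of isolate weight. For each, stir 5 g isolate into 100 mL water, adjust to pH 9 with 1 M NaOH to help it dissolve, and add 2 g glycerol. Heat, covered, in a water bath at 85 °C for 20 to 30 minutes. Unlike your gels, it should stay pourable, so dilute it if it thickens.

Add 0, 0.5, 1 or 1.5 g wax, let it melt, and homogenize every batch at about 13,000 rpm for three minutes. Preheat the Turrax head, since beeswax sets near 62 °C, and keep it submerged to limit foam. For microscopy, make a duplicate set, staining the melted wax with Sudan III (not edible) before emulsifying.

Skim off bubbles and weigh about 12 g into each 9 cm plastic dish, making at least four per batch. Dry on a level shelf at 35 to 40 °C overnight or until peelable, then condition for two days at about 53% humidity over saturated magnesium nitrate. Peel and mark the top faces. If they crack, try 2.5 g glycerol.

Measure thickness at five spots, then seal films over cups of desiccant, hold at fixed humidity and follow weight gain to calculate water vapor permeability. Examine both faces by light microscopy, and faces and liquid nitrogen fractures by SEM if available. Look for droplet size and pinholes, which often explain a barrier that worsens with more wax.

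Wax may also form layers on top or underneath, which can improve the barrier. Fracture SEM mainly shows relief, so it can show globules yet miss layers. Before calling the wax dispersed, check stained cross-sections by light microscopy at about 200× for colored bands at either face, comparing with your wax-free film.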